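Dear colleague,

Treating two things identically gives the advantage to whichever is more at home with the treatment. Researchers comparing real and simulated navigation neurons, for instance, look for a ring-doughnut pattern in their activity. Analyse only the liveliest moments and the real neurons win, probably because such moments are just noise in simulations lacking rhythms. Sample at random and those simulations win. A seemingly neutral choice decides the contest.

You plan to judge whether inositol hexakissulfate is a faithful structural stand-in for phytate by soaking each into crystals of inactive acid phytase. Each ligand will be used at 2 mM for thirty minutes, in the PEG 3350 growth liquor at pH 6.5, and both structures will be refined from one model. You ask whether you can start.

Your even-handed design also rests on one setting that may suit the contestants unequally. Read pH for the sampling rule, and your ligands for the two datasets. I would expect density for phytate and none for the analogue, which you might then reject unfairly. What no analogy would tell you is that its potency against the active enzyme drops about a hundredfold between pH 3.0 and 5.5.

Please first measure inhibition of the wild type from pH 6.5 to 3.0. Then add soaks of both ligands at the most inhibitory pH your crystals accept. For the analogue, try 9 mM in 0.6 M glycine pH 3.0 with 20% each of PEG 3350 and glycerol, for 10–25 minutes, and carry that buffer and ligand concentration into the cryoprotectant.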